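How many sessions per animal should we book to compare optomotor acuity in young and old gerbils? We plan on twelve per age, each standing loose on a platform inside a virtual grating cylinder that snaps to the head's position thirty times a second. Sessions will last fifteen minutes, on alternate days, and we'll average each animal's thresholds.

The number depends partly on something upstream: your stimulus reacts to the animal, which can react back. Such exchanges can perpetuate themselves, and because they may recur in every session, averaging won't remove the bias.

Each snap stretches the stripes on one side. In mice, this can provoke a jerk, probably a looming response, which causes the next snap. If gerbils do likewise, thresholds could read low, and the jumpier age group could seem to see worse.

Book a tuning pilot first, with the recentering intentionally slowed. Center the cylinder on a running mean of 20 head positions, leaving rotation and scored angles untouched. In live gerbils of both ages, check the head and center logs for jerks and shifts that trigger each other, and add frames until none remain. Freeze one setting for both ages, then calculate your session count from the day-to-day variation at that setting.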